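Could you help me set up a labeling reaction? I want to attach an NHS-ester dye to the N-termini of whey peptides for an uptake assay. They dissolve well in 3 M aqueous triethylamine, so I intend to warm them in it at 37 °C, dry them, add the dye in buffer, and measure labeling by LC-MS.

First, try dissolving them with a non-amine base, such as sodium carbonate. Molar triethylamine brings trace acetaldehyde that adds 26.016 Da at peptide N-terminal ends, just where your dye must attach, and drying doesn't remove the adduct.

Compare small portions in each base at the same pH, desalt, and search N-termini and lysines for that shift. If both show it, look for another aldehyde source. Skip the n-propylamine scavenger used in other settings, because it would consume your dye. Label the full batch once the replacement base proves adduct-free.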